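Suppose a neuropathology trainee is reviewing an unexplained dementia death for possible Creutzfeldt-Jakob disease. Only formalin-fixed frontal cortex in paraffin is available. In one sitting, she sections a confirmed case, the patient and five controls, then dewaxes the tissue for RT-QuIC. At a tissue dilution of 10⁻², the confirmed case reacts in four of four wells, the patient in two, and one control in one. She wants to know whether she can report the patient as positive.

**1. Does the patient's weak result reflect a positive sample held back by inhibition?**

She cannot assume so. Dewaxed brain generally amplifies at 10⁻² to 10⁻³, and the larger risk is signal from negatives. Not every laboratory encounters this, but her own control has reacted.

**2. Would repeating the result with fresh homogenate settle it?**

It would not. Random reactions may vanish, but prions carried from the confirmed block into her sections can seed again. She should deface each block with a new blade, sample it with a second new blade, and retest.

**3. How should she then reach a diagnosis?**

She should titrate strong and weak positives and dozens of matched, cleanly cut negatives from 10⁻² to 10⁻⁸, recutting reactive negatives. She then fixes whichever dilution separates them best, starting from 10⁻⁴ (1:1,000 of 10% homogenate), and checks it on independent known samples. The patient is positive if at least two of four wells rise and mean peak fluorescence exceeds the negative mean plus five standard deviations. Reactivity limited to concentrated tissue warrants immunohistochemistry.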